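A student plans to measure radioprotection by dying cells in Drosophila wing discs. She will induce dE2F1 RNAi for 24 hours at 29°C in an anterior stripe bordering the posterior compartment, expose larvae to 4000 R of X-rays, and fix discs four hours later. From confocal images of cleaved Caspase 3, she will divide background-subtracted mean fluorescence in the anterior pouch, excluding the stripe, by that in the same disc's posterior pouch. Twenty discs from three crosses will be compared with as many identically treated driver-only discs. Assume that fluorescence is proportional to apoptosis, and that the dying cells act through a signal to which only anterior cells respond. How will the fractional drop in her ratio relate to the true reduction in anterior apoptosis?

Dividing anterior by posterior fluorescence cancels factors that scale the whole disc, such as staining efficiency and imaging gain. Dividing by the driver-only ratio then cancels any normal difference in radiosensitivity between the compartments.

Let A and P be anterior and posterior apoptosis in the controls. If the dying stripe reduces anterior apoptosis by a fraction f and posterior apoptosis by a fraction g, the experimental ratio is A(1 − f)/[P(1 − g)]. Relative to the control ratio, A/P, this is (1 − f)/(1 − g).

The stripe touches the posterior compartment, so it is reasonable to ask whether the reference is protected too. If it were, the ratio would understate protection, and equal protection on both sides would hide it entirely. That would require posterior cells to respond to the signal, however, and here only anterior cells can. Being close to the source makes no difference to cells that cannot respond. The RNAi is also confined to the anterior stripe, and both groups receive the same temperature shift and X-ray dose. We can therefore take g as zero, and the expression reduces to 1 − f.

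Excluding the stripe keeps the cells killed by RNAi out of the numerator, and background subtraction preserves the proportionality between fluorescence and apoptosis. For example, if control discs give a ratio of 1.0 and RNAi discs give 0.6, anterior apoptosis has fallen by 40%. The twenty discs per group, from three crosses, determine how precisely she can estimate this value.

The fractional drop in her ratio, 1 − (RNAi ratio/control ratio), will therefore equal the true fractional reduction in apoptosis in the measured anterior region, apart from sampling error.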